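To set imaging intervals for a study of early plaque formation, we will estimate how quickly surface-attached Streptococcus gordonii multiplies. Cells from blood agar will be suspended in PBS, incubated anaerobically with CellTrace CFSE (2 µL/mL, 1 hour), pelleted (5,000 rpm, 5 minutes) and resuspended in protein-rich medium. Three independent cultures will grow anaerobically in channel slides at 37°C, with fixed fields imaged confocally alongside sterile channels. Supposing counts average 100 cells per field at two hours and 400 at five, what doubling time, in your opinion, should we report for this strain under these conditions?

Report a doubling time of about 90 minutes. Going from 100 to 400 cells per field takes two doublings, and these occurred in three hours, giving a specific growth rate of about 0.46 per hour. Calculate the value separately for each of the three cultures and give the mean and spread, described as the net doubling time of attached cells between two and five hours.

Since CFSE attaches covalently to proteins, it is reasonable to ask whether it slows division. To distort this estimate, it would have to keep inhibiting the cells hours after the free dye was removed. Assuming the usual 5 mM stock, the dose is about 10 µM with 0.2% DMSO, which is ordinary labelling, and growing cells steadily dilute the tagged protein with new protein. Any brief lag from staining should fall mostly before the first count, so the label is unlikely to change the figure appreciably.

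Imaging every 20 to 30 minutes will give three or more frames per doubling, which suits early plaque growth.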